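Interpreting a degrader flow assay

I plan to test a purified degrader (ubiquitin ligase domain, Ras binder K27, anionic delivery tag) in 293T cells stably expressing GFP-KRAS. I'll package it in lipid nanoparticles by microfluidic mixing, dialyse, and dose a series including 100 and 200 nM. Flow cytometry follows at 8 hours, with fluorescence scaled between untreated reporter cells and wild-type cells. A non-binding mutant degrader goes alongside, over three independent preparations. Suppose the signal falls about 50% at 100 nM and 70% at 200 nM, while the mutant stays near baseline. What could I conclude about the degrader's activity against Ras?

Your protein has its roughest time before it meets a cell. During mixing it encounters ethanol and probably acidic buffer, while its anionic tag draws it onto cationic lipid. It then waits through dialysis, enters an endosome, and only occasionally escapes to the cytosol. Some molecules may unfold along the way, but that would reduce apparent potency. A 70% fall would show that enough arrive in working order.

The cell meanwhile takes up a load of lipid, which could stress it or slow translation. However, cells given the mutant at a matched dose experience the same load and stay bright. GFP-KRAS should also turn over too slowly for reduced synthesis to remove most of it in eight hours. Simply binding the reporter or moving it off the membrane would leave whole-cell fluorescence largely intact, so destruction is the natural explanation.

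Could the degrader find the reporter an easier target than native Ras? GFP offers extra lysines for ubiquitination, so the rates could differ. But K27 recognises Ras itself, favouring the GDP-bound form that predominates for wild-type Ras, and native Ras has its own accessible lysines and sits at the same membranes. GFP is a stable fold, and overexpression gives the degrader more substrate to clear. To overturn your reading, ubiquitination would have to depend almost entirely on the tag, which is possible but unlikely here.

You could conclude that the particles deliver functional degrader to the cytosol and cause dose-dependent, binding-dependent depletion of GFP-KRAS, with half lost at about 100 nM applied protein by eight hours. That is good evidence of Ras-directed degradation, and endogenous Ras is probably degraded too. The percentages belong to the reporter, so use a Ras immunoblot if you want a figure for the native protein.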